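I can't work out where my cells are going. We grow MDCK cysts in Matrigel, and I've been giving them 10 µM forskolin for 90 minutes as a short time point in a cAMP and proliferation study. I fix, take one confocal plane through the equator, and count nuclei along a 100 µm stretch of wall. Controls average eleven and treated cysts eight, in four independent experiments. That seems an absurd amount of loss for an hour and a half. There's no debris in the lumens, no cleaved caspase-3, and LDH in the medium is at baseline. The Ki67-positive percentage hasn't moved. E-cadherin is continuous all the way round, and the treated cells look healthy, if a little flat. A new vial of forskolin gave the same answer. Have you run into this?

Your cells are almost certainly still there, spread around a bigger cyst. Forskolin raises cAMP, which drives chloride and fluid secretion into MDCK lumens. The wall stretches, the cells flatten, and fewer nuclei fit into 100 µm. Going from eleven to eight would take about a 1.4-fold increase in diameter.

You can check this in your existing images if they include the whole cyst. Measure the circumference and count nuclei around the entire ring. Treated cysts should be larger with roughly similar totals, although a single plane can catch somewhat fewer nuclei as they spread apart. For a direct test, image the same live cysts in brightfield before forskolin and every 15 minutes afterwards, alongside vehicle. Live measurements also avoid the lumen collapse that fixation can cause.

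For the study itself, count total nuclei per cyst from z-stacks and measure proliferation as the EdU-positive fraction after a 30 to 60 minute pulse. Ninety minutes is too short to expect much change in cell number or Ki67, so add a time point at around 24 hours.

Bear in mind that stretch can itself promote proliferation in MDCK cells. To separate that from a direct cAMP effect, include forskolin plus a secretion blocker such as CFTRinh-172 or bumetanide, with a blocker-only control, and confirm that it actually prevents the swelling.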